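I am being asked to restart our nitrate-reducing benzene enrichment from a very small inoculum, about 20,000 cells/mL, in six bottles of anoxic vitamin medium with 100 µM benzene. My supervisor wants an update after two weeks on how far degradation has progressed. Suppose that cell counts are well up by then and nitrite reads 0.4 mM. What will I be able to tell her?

I could report nitrate reduction, probably with little or no benzene used. Dividing by 10 would suggest 40 µM consumed, but one enrichment diluted this way grows and produces roughly 0.5 mM nitrite before using any. Its nitrite actually rises more slowly once degradation begins. Mine need not switch at that concentration, so I need direct evidence. I will inoculate three extra bottles without benzene and treat a matching nitrite rise as background. I will also measure benzene by gas chromatography from day zero, and give her only the loss I measure.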